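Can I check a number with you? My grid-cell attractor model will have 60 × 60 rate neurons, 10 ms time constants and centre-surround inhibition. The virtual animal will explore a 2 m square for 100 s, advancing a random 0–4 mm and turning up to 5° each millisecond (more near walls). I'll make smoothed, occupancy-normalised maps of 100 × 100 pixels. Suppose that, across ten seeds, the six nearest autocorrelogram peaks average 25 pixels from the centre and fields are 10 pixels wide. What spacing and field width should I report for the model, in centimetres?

Each pixel is 2 cm, so that reads as 50 cm spacing and 20 cm fields. Could the path distort those numbers? Your animal averages 2 m/s, much faster than a foraging rat, and runs for only 100 s. But that gives about 200 m of track, roughly one crossing per pixel on average, which is ample for smoothed fields ten pixels wide, and normalisation handles uneven dwell times. The animal moves only about 2 cm per time constant, so any lag is small beside a field. Serious failure to track velocity would also smear away the six peaks you are measuring. Report 50 cm spacing and 20 cm field width.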